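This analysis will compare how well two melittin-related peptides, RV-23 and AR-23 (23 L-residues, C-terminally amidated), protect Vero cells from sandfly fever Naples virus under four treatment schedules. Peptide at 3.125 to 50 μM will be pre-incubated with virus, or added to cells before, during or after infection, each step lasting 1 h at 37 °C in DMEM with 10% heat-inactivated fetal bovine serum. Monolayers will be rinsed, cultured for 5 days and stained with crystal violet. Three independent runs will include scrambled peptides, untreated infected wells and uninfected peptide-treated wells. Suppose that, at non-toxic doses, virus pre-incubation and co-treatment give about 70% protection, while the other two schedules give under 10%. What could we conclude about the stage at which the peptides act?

A time-of-addition assay locates an effect by changing what the peptide can meet. Pre-incubation exposes free virions, co-treatment exposes virions and cells during attachment and entry, cell pretreatment tests for a lasting change in the host, and post-treatment reaches cells after adsorption. Crystal violet then reports how much monolayer survives several rounds of infection. Melittin-like peptides form amphipathic helices that insert into lipid bilayers, so the envelope of this virus is a plausible target.

Serum could complicate the comparison, since it binds such peptides and its proteases can cleave L-residue chains even after heat inactivation. To create this pattern, however, it would have to remove activity selectively from the two ineffective schedules. All four use the same serum and one-hour steps, and 70% protection shows that enough peptide remains active under those conditions. Serum may raise the concentration needed, but it does not explain the split. The uninfected treated wells confirm that toxicity is not distorting the staining, and inactive scrambled peptides would show that the effect depends on residue order.

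We would therefore conclude that RV-23 and AR-23 act early, on extracellular virus or its attachment and entry, and must be present with the inoculum to work. Under 10% protection after cell pretreatment argues against a lasting protective change in the cells. The similarly weak post-treatment result indicates that a one-hour exposure does little once infection has begun.

Direct action on the virion, probably at its envelope, is the most likely mechanism, although these schedules do not separate irreversible inactivation from blocked attachment or entry. We will report both peptides as early-stage inhibitors and compare their potency using the concentrations giving 50% protection in the two effective schedules, relative to their toxic concentrations, across the three runs.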